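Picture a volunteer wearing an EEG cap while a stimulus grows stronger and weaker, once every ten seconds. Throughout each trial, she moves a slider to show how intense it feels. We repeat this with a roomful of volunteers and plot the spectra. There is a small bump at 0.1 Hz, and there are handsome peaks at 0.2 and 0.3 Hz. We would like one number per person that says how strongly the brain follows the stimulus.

Add those three peaks, and you may credit the senses with activity that came from doing the rating. Continuous rating can create harmonics while barely changing the fundamental. So measure 0.1 Hz alone. A harmonic earns its place only by persisting when you present identical stimuli without rating, and you then estimate it from those runs.

Before measuring anything, remove brief evoked responses, because a blip on every cycle can pass for an oscillation. Smooth the trial with a half-second moving mean. Pass that through a two-second median filter and a Gaussian one second wide at half maximum. From the original trial, subtract the first smoothed version and add the second.

Now average log power across trials, and subtract the mean of the two neighboring bins from the value at 0.1 Hz. Check that scores exceed zero across people and that phases align across trials better than chance. With sound, nothing reliable may remain, and that is then your finding. Evidence that rating spares the fundamental is limited, so use your no-rating runs to check that too.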